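A measurement of where things are will overstate binding if unbound things can occupy the same place. In membrane simulations, calcium ions attached to lipids and ions surrounded by water mingle at one depth. Depth profiles therefore make strongly and weakly binding models look alike, and the difference emerges when direct contacts with lipid oxygens are counted.

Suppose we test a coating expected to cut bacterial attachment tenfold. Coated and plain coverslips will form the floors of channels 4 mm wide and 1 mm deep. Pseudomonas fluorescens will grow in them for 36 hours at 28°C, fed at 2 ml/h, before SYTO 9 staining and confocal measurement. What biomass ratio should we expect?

This assay also records position and reads it as binding, which compresses the gap between a sticky surface and a repellent one. Bacteria resting on the coating are the equivalent of the hydrated ions, and shear below 1 mPa can leave them there. Expect the coating to look less effective than it is, by an unknown amount. For illustration, loose biomass equal to the attached biomass on the coating would turn a tenfold benefit into a fivefold one, if the control were firmly attached.

We cannot count molecular contacts in a stack, so we identify attached cells by flushing.

1. On spare plain coverslips, raise the flow in stages until drifting cells disappear and biomass stabilises with colonies intact.
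2. Flush all channels at that rate for one fixed time, using complete medium at 28°C. Record the flow in ml/h.
3. View the same fields before and after by transmitted light.
4. Resume growth flow, stain with SYTO 9 and propidium iodide, and calculate the ratio from retained biomass, reporting the membrane-damaged fraction alongside it.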